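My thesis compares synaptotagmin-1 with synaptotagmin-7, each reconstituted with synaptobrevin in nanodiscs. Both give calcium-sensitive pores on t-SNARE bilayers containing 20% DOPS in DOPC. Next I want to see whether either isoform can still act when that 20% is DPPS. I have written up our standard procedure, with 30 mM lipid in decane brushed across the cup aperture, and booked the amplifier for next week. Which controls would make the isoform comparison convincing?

The detail that matters most is DPPS in decane. This saturated lipid will not dissolve well enough to paint, even with help from heat or chloroform premixing. Your films may fail, or both isoforms may end up being tested on a membrane depleted of DPPS. Keep the composition, though. DOPS lacks the tight packing that could distinguish the isoforms, and around 25% cholesterol removes the obstacle to their insertion.

Change how the lipid gets to the aperture:

1. Weigh each lipid as total molarity × volume × mole fraction × molecular weight. For 1.5 mL at 30 mM, suspend 28.3 mg of DOPC and 6.8 mg of DPPS in pure water.
2. Stir 1 µL of t-SNARE liposomes (around 400 nM protein in 400 µM lipid) into a 5 µL portion. You can skip the later liposome fusion.
3. Lay the cup horizontally, spot the mixture on the aperture, and desiccate under vacuum for 60 minutes.
4. Mount it straight away, with 25 mM HEPES, 10 mM KCl, pH 7.4, in the trans interior.
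5. Push down firmly on its top so that buffer breaks through the dried lipid.
6. Put 25 mM HEPES, 100 mM KCl in cis, then seal the opening using a fine brush and pure decane.
7. Watch for the capacitance rise, replace the cis buffer, and introduce nanodiscs only on a quiet baseline. Overlapping pores call for less t-SNARE.

Your essential control is DOPS prepared by these same steps. At 0.5 mM free calcium, synaptotagmin-1 should give larger, far longer openings there, but no evident change in DPPS. Synaptotagmin-7 openings should still lengthen roughly tenfold in DPPS. If synaptotagmin-1 responds strongly in both, question the DPPS incorporation however good the seal looks.

These expectations rest on sparse evidence without direct lipid analysis, so confirm them across independent membranes, and do not describe the bilayers as solvent-free.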